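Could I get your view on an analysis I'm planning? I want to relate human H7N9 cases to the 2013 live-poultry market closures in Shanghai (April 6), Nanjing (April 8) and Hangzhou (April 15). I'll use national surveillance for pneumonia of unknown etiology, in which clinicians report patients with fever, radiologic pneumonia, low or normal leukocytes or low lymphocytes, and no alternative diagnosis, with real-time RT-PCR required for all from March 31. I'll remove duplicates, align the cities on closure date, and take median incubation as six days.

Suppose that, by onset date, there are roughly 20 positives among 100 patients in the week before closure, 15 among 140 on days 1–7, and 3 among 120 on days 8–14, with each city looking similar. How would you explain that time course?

Surveillance for pneumonia of unknown etiology was built around SARS and H5N1. It relies on infection producing conspicuous pneumonia without leukocytosis, and on clinicians reporting consistently. Recognised H7N9 illness generally fits that picture. Mild infections will be missed, but missing a steady fraction does not distort the time course.

Reporting could have slackened after closure, reducing confirmed cases without reducing infections. To turn 20 cases into 3, however, ascertainment would have to fall by about 85%, whereas the numbers tested run 100, 140 and 120. Positivity falls from 20% to about 11% and then 2.5%. An influx of unrelated pneumonia could dilute that percentage, but would not remove positive patients, and PCR was required for essentially the whole window.

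A seasonal decline or spontaneous avoidance of poultry could also contribute. Weather alone is an unlikely explanation for a nearly sevenfold fall in two weeks that follows each city's own closure date, although nine days of staggering gives only modest leverage. Avoidance prompted by the closures cannot be separated from the closures themselves.

The remaining question is why cases persist in the first week. With a median incubation of six days, most people due to fall ill on days 1–7 were already infected when the markets shut. If exposure had been steady and then stopped, a plausible spread of incubation times would leave roughly 75–80% of the previous onset count in the first week and 10–20% in the second. That is about 15–16 cases followed by 2–4, close to those supposed.

The likeliest explanation is a prompt, large reduction in infection at market closure, appearing in onset dates after an incubation lag. The first week's 15 cases mostly reflect earlier exposure, and the last three could be long incubations or residual exposure. Days 1–7 should be treated as a transition, with the effect judged from day 8 onward.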